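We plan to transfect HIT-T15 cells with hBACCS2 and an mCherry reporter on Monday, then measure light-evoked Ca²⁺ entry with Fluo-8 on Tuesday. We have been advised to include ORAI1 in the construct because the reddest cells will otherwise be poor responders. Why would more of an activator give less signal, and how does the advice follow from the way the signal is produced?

With hBACCS2 alone, brighter HIT-T15 cells do give smaller responses, and their supply of usable Orai is limiting. Why that produces a fall instead of a plateau is unsettled. The method follows without that last piece.

1. Start with what each color measures. Red fluorescence tracks expression of the construct. Fluo-8 tracks cytosolic Ca²⁺. Red predicts green only if extra actuator produces extra entry.

2. Trace the entry. The actuator has no pore. Light allows its STIM1 portion to open Orai channels, and activation depends on the ratio of the two proteins.

3. Consider what transfection changes. Actuator levels vary widely among cells, while the channel comes only from each cell's own supply. Strong expressers in this line run short. A simple shortage would predict a ceiling, so the decline is an observed fact that this reasoning alone does not deliver.

4. Supply the limiting partner. Use hBACCS2-IRES-ORAI1-IRES-mCherry, which pairs the human actuator with the human channel. Because they share a transcript, cells making more of one also make more of the other. Many cells then respond across the expression range, whatever causes the decline.

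5. Measure the output. At 24–36 h after transfection, load 2.5 μM Fluo-8/AM in the dark. Stimulate and image at 488 nm and 0.2 Hz in room-temperature Ringer's solution with 2 mM CaCl₂. Calculate ΔF/F = (F at 100 s − F₀)/F₀, where F₀ is the starting fluorescence.

6. Remove only uninterpretable cells. Count and exclude those with high resting Ca²⁺ or responses beyond the dye's range. Keep nonresponders, since dropping them would flatter any expression level that often fails.

On Monday, therefore, transfect the ORAI1-containing construct, and on Tuesday choose your working mCherry range from the measured ΔF/F values.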